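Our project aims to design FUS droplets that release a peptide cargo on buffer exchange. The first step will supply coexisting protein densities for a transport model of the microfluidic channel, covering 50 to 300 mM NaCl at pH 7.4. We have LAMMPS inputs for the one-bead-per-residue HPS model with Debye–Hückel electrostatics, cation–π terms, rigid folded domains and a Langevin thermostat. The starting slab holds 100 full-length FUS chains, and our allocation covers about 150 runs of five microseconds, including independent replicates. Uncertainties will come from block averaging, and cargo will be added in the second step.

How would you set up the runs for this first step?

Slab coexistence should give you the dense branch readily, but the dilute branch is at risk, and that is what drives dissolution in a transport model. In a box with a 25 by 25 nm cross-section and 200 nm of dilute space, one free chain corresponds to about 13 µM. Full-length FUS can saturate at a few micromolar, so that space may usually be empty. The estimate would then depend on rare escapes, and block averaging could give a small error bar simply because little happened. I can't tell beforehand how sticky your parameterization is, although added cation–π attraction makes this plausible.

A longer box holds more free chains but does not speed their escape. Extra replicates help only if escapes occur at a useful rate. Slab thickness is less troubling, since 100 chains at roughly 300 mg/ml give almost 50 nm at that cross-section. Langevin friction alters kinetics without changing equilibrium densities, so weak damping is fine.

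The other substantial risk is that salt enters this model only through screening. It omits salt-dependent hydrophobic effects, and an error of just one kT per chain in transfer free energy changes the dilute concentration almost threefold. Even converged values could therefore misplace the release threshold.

Since screening is the only handle on salt, how much could it move this model at most? Switching the Coulomb term off gives the limit of complete screening, which makes a cheap test. FUS is sparsely charged and rich in sticky contacts, so those contacts might dominate. The whole allocation could then return nearly identical densities for reasons that belong to the force field.

I would first compare slabs at 50 mM with electrostatics on and off, using several temperatures warm enough for chains to exchange. If the phase boundaries agree within error, raise the Coulomb prefactor in steps, leaving the Debye length at its value for water. Calibrate against FUS spin-downs at 50, 150 and 300 mM, keeping the smallest weight that reproduces their trend. Allow about 60 runs for this.

With that weight fixed, use the remainder for five salts at the device temperature and warmer, extrapolating the dilute branch. Report both densities as calibrated estimates, with uncertainties taken between replicates.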